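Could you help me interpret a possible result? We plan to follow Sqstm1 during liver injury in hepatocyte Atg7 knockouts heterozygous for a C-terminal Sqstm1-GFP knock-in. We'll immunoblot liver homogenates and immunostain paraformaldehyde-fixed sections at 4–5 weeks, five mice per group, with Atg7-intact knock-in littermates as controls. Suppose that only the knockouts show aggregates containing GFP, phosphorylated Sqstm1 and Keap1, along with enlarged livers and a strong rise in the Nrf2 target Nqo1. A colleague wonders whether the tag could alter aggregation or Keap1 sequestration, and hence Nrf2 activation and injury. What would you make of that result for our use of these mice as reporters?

If these mice misled you despite clean controls, the likeliest reason would be that both groups carry the tag. Your littermates show that Sqstm1-GFP doesn't produce the phenotype alone, but they can't reveal whether it behaves differently once it accumulates. GFP sits beside the ubiquitin-binding UBA domain, so altered aggregate packing or Keap1 capture is conceivable.

To overturn your reading, though, the tag would have to create or substantially redirect the response. Untagged Atg7-deficient livers are well known to develop phosphorylated Sqstm1 aggregates, Keap1 sequestration, Nrf2 activation and hepatomegaly, which is exactly your pattern. Oligomerisation depends on the N-terminal PB1 domain, the Keap1-binding region remains intact, and heterozygotes still make untagged protein. That protein could mask a mild defect in the fusion, but a reporter mainly needs to follow the native pool without disrupting it. Any tag effect is therefore likely to be a modest change in degree.

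I would take the result as good support for using these mice to report Sqstm1 accumulation and aggregation during this injury. Your planned blots should also confirm that the GFP is mostly full-length fusion. You would need untagged Atg7 knockouts alongside only to claim identical kinetics or severity.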